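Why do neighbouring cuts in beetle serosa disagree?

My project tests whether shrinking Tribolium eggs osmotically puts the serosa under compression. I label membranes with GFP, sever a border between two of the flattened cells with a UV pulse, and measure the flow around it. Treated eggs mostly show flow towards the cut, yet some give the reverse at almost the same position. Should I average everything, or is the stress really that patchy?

In very flat cells, a nucleus can lie directly under a border, within reach of your pulse. In fly amnioserosa, nuclear hits correlate with outward movement in tissue that otherwise moves inward. Whether serosa does likewise needs checking, and membrane GFP cannot show nuclear damage directly. Averaging could therefore understate compression.

Repeat with a red histone marker, collecting stacks before and after each pulse. Aim clear of all nuclei, and add some intentional hits for comparison. Have someone unaware of the flow identify damaged nuclei, and analyse those cuts separately. Patchy stress becomes plausible only if reversals survive that exclusion.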